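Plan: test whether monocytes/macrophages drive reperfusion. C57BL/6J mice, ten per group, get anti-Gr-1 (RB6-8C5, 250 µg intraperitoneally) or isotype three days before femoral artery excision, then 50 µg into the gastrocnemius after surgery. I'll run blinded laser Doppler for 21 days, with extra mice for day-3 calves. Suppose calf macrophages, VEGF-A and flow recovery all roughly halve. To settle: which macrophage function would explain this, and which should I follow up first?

No macrophage function could be assigned from this result, so the first follow-up is to establish which cell type is responsible.

RB6-8C5 binds Ly6G strongly and Ly6C more weakly. At 250 µg it will deplete neutrophils for several days, as well as reducing Ly6C-high monocytes, and the intramuscular dose adds exposure just as neutrophils would be entering the muscle. Neutrophils supply VEGF-A and MMP-9 and help recruit monocytes, so their loss could lower all three readouts. The isotype group keeps its neutrophils and cannot separate these explanations. Clodronate liposomes would raise their own questions about selectivity, but this plan doesn't use them.

Add an anti-Ly6G (1A8) arm and a monocyte-directed arm, such as anti-CCR2, each with matched controls. Count both populations in blood and calf at surgery and day 3, using gates that avoid the antibody-masked epitopes.

If anti-CCR2 reproduces the deficit with neutrophils intact, and effective 1A8 depletion does not, pursue macrophage VEGF-A production first. If 1A8 reproduces it, neutrophils contribute, either directly or by recruiting monocytes.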